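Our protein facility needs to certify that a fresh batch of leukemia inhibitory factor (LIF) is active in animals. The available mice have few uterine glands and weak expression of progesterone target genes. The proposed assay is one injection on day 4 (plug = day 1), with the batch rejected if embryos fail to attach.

Test the batch when these mice become receptive, which may be after day 4.

Why might good protein fail? LIF needs a primed uterus, and blunted progesterone signaling can slow priming.

How is the day chosen? Find when Ihh, Hdc, Fst and Ltf resemble day 4 controls. Inject then, alongside vehicle and proven LIF. Day 5 is a starting guess supported by only one line.

Does poor decidualization afterward condemn the batch? No, priming may still be inadequate. Check by extending progesterone exposure through induced diapause before giving estradiol plus LIF.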